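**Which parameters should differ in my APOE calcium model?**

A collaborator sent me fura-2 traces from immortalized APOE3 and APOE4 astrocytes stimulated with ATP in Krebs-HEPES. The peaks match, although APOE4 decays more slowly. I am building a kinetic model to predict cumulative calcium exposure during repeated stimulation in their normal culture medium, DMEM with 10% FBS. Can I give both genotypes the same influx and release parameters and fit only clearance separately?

**Best answer:** Peak height in these cells depends on the bath. Minutes without serum boost influx and store release in APOE3 alone, closing a roughly 2.5-fold gap. Sharing those parameters could therefore overestimate APOE3 calcium exposure in culture.

Request new traces from at least three passages, with 10% FBS in the washes, de-esterification, perfusate and ATP. Fit those, letting influx and release vary by genotype, and model saline separately. Evidence is limited to one pair of lines, so have your collaborator check that five minutes back in serum lowers APOE3 peaks again.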